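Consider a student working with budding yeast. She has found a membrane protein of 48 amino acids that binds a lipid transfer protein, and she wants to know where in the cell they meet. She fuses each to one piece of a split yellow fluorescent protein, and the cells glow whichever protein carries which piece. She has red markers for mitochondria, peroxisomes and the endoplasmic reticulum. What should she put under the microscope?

Most of you would image just the strain with the smaller fragment on the tiny protein. But either fragment can obstruct a targeting signal, so two glowing strains may show different organelles, and size won't tell you which to trust. She should image both assignments against all three markers, six combinations side by side. Next she should move the tag to the tiny protein's other end, and then vary expression, starting low, since each can also change localization. If the patterns disagree, she reports them all. One configuration cannot rule an organelle out.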